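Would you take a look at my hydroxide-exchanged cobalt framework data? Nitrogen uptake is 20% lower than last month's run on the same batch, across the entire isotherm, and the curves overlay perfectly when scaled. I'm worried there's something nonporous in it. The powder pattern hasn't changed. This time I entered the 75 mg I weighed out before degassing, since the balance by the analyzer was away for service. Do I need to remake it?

No, I wouldn't remake it. The likeliest explanation is the mass you entered. Your 75 mg included water or solvent that left during degassing, so the software divided the uptake by too large a number. A dry mass of 60 mg would account for the whole difference, and a 20% loss is quite plausible for a hydrophilic, hydroxide-exchanged framework.

Nonporous material would also scale the isotherm uniformly, and could escape diffraction if amorphous. But this is the same batch, and the weighing is the thing you know changed.

If the sample is still in its tube, degas it again, backfill with nitrogen, cap it and weigh it on any good analytical balance. Subtract the mass of the empty tube and cap, ideally measured on the same balance with the same gas fill. If you have no tare, empty, clean and dry the tube afterward to get one. Enter the dry mass and reprocess the existing data, with no need for another isotherm. If the sample is gone, TGA on a similarly stored portion, held at your degas temperature, will give an approximate correction.

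Only if the corrected uptake remains low would I exchange a fresh portion with dry solvent and reactivate it under last month's conditions, checking that the final vacuum matches.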